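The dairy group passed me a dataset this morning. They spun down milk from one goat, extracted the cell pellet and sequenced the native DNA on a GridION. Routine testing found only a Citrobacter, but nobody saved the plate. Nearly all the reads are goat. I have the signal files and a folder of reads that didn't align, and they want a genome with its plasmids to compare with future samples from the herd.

A quick assembly of that folder could have me reporting goat satellite DNA as Citrobacter plasmids, with a fragmented chromosome and inflated coverage. Failing to align doesn't make a read bacterial. I need positive evidence, and this relative of E. coli should supply it through Dam adenine methylation, which goats lack.

I'll redo basecalling with a 6-methyladenine model, retaining MM and ML tags, then subtract the best goat nuclear and mitochondrial reference. I can find Dam sites in each read's own sequence. Calls over 0.8 count as methylated, calls under 0.2 count as unmethylated, and I'll ignore the rest. Initially, a read needs three called sites, at least half of them methylated. I'll tune that against the goat reads, almost none of which should pass, then calculate coverage and assemble the survivors.

I know of no validation in milk, so I'll compare with the whole folder and a random draw matching my selection's size. I'll check for dam, test each circle for methylation and goat repeats, and search the discards for small plasmids. A second Dam-positive species would pass too.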